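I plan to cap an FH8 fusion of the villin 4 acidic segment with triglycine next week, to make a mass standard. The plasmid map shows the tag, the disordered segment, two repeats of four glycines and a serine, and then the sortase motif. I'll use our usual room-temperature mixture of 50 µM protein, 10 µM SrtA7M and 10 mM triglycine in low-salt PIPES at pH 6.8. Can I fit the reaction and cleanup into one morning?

The part of the map that matters is the stretch just before the motif. This villin segment ligates slowly when its last five acidic residues touch the motif directly, and that version is still unfinished after four hours despite being disordered. It would be an awkward choice for a morning's work.

My construct has ten residues of glycine and serine in that position. With this linker, under the conditions I'm using, conversion is complete within 30 minutes. Whether the linker helps by moving the charge away or simply by giving the motif room and a flexible neighbor, I already have the benefit. There is nothing to reclone and no reason to build a comparison series.

I'll make up the usual 20 mM PIPES with 50 mM NaCl, add protein and triglycine, and start the reaction with enzyme. At half an hour I'll take the intact mass that I need for the standard's record anyway, and then purify. I'm booking the column for the same morning and using the plasmid as it is.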